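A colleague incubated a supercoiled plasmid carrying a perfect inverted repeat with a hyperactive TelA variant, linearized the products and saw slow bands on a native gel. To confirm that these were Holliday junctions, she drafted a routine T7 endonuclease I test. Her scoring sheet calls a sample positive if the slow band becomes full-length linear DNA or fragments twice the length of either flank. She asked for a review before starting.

The sheet follows the usual model, in which two opposing strands are cut and each product keeps two arms, and it could therefore reject real junctions. Those made by hyperactive TelA at a perfect inverted repeat give mostly single arms, as if all four strands were cut. Even 3 units for 10 minutes at 30 °C can do this.

She should keep forming junctions on negatively supercoiled DNA, which favours recombination, and linearizing afterwards. The rest needs revising.

1. Measure the distances a and b from the repeat's centre to the two restriction ends.
2. Enter a and b as the expected main bands. They are equimolar, so the shorter will stain less.
3. Enter a + b, 2a and 2b as secondary bands. Sites pair in either orientation, and doubled lengths show that like arms were joined.
4. Purify and digest each slow species separately, since leftover substrate hides a + b. The slowest, probably multimers with several junctions, may give more two-arm products, although single arms should still predominate.
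5. Run purified junction without nuclease, because ordinary telomere resolution also yields a and b. Digest unreacted linear plasmid to exclude cutting of the site itself.

If both controls are clean, conversion of a slow band into single arms should be scored as consistent with a junction.

Single arms cannot reveal pairing orientation. If she wants that, she should try less nuclease and a time course. Redesigning the centre is unreliable: one asymmetric position changes little, and a site with three can give either pattern. She would need to digest her mutant's symmetric and asymmetric junctions under identical conditions.

These expectations rest on qualitative gels from one system in one lab. Symmetry is an unproven cause and overdigestion remains possible, so the sheet should not demand fixed proportions or be reused for other nucleases.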